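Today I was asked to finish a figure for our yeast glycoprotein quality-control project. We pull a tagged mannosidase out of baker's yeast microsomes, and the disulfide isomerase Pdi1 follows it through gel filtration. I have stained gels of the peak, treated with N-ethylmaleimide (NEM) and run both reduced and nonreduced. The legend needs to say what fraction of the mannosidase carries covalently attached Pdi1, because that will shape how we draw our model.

The essential step is to compare apparent linkage with how much Pdi1 actually co-purifies. I'll estimate the molar ratio from the reduced bands, correcting for mass, and set it against 1 − (nonreduced ÷ reduced mannosidase monomer intensity) at equal loading.

If I find one Pdi1 per enzyme but little adduct, my sample preparation may have broken the bond. An isomerase's resolving cysteine can evidently evade NEM while folded and release the partner during denaturation, however long I block. That can erase most of the signal. The evidence is narrow, so I need to test it in our complex and can't borrow a correction factor.

I'll replace each active site's second cysteine with alanine, one site at a time, and purify those complexes. Alongside wild type, they get 20 mM NEM for 10 minutes at room temperature, then 5 minutes at 95°C in nonreducing SDS. A much stronger adduct with wild-type mobility would implicate that cysteine.

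My legend will give the wild-type minimum, the ratio and the mutant value, noting that mutation may prolong a transient link.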